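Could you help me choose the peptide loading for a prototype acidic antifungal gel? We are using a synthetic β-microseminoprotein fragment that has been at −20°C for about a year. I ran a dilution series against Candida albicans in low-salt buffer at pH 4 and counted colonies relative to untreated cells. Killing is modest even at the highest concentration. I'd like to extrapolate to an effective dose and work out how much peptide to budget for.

Extrapolating now could greatly overstate the dose and the cost. These fragments can lose activity in the freezer and regain it with EDTA, probably because trace calcium binds them. Leaving calcium out of your buffer doesn't remove that bound fraction, so first find out how much activity you can recover.

1. Repeat the series in two arms, one with peptide as stored and one with peptide premixed with equimolar EDTA, for example 25 µM of each. This comparison matters most.

2. Include buffer alone and an EDTA-only control at every EDTA concentration, because the chelator can inhibit fungi itself. Run fresh, active peptide of the same sequence with EDTA as your benchmark.

3. Use replicate tubes of about 10,000 cells in your pH 4 buffer, matching volume and pH. Incubate for four hours at 37°C and plate.

4. Calculate percent killing as 100 × (1 − treated colonies / control colonies). The first arm is compared with buffer and the second with its matching EDTA control.

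5. If killing returns, add 0.5 mM calcium chloride to one new peptide-plus-EDTA tube and 0.5 mM magnesium chloride to another. Only calcium should cancel the rescue, although a variant with substituted acidic residues may resist it at pH 4.

6. If killing stays poor, try two moles of EDTA per mole of peptide, with a corresponding control. Write off the stock only if it fails repeatedly while the benchmark kills and EDTA alone does not.

7. Choose the curve that fits the product. If the gel can contain EDTA, start from the chelated curve. Otherwise, the as-stored curve determines whether this stock is suitable.

The evidence for recovery after storage is only qualitative, and degraded peptide won't recover, so check how closely your stock approaches the fresh benchmark. Confirm the dose in the gel itself before fixing the budget.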